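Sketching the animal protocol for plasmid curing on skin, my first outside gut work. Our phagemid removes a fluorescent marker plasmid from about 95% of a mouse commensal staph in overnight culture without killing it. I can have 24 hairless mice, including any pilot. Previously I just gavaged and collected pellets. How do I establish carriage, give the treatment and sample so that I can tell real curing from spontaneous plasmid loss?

I'd compare targeting and non-targeting phagemids and measure the fraction of your strain that remains fluorescent. First give the host a chromosomal marker, such as spontaneous rifampicin resistance, so you can recover cured cells among native staph. Use six mice for a pilot and nine per arm afterward. Staph spreads between cagemates, so use three cages per arm and analyze by cage, or house singly if approved for better power.

For carriage, spread 10⁸ to 10⁹ washed CFU over a marked 2 × 2 cm back patch on alternate days, three times, then wait two days. Follow the pilot mice for a week without antibiotics to measure carriage and spontaneous loss, then use them to compare covered and uncovered dosing. If most cells lose the plasmid unaided, treat sooner or use a stabler one.

The big change from gut work is drying. Buffer can dry on skin in about 15 minutes, which stalls delivery and probably stops cells expressing the curing machinery even after the DNA is in. Start with about 10⁹ to 10¹⁰ transducing particles in 50 µL of preservative-free hydrogel, such as 1 to 2% hydroxyethylcellulose, under film for four to six hours, daily for three days. How long curing needs moisture is uncertain, so time it in culture, confirm it works in gel, and check that pilot sites stay moist that long. Apply under brief isoflurane and give controls the same gel and cover, since occlusion encourages growth and therefore plasmid loss.

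Swab with a moistened flocked swab and fixed stroke count at baseline and one, three and seven days after the last dose, then homogenize terminal skin to include follicles. Plate on rifampicin without selecting for the plasmid, and score about 200 colonies per sample blind. Wash samples cold before plating, and spike a control sample with phagemid to check for curing after collection.

Real curing means a greater fall in fluorescent fraction than in controls, with similar total counts. Confirm by PCR that some dark colonies lack the plasmid. If the phagemid carries a marker, score that too, because loss concentrated among targeting-phagemid recipients is your strongest evidence.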